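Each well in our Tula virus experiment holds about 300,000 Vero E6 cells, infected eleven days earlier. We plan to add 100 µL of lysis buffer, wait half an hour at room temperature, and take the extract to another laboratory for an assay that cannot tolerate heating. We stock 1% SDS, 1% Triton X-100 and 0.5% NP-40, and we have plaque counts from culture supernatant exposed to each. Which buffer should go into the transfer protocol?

The plaque counts come from supernatant, whereas the transferred material comes from whole cells. Cells add protein, membranes and DNA, which might shield virus or use up detergent. The mechanism is unsettled, but unheated 1% SDS can cut free hantavirus by roughly four logs and still leave monolayers infectious. Triton can also fail. The mild 0.5% NP-40 is the best starting choice, on slender evidence.

The necessary test follows from what must happen for a survivor to be counted.

First, it must be in the sample, so treat infected wells with complete buffer at the greatest planned ratio of cells to volume.

Second, it needs living cells to infect, so remove detergent through two cycles of dilution and 100-kDa ultrafiltration. Verify recovery with saline-treated infected cells, and verify growth with lightly spiked, processed uninfected lysate.

Third, it must become detectable, so culture for 7–9 days or longer and examine the supernatant by immunostained plaque assay.

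Because survivors multiply, the final titre cannot give the fraction killed. The outcome is therefore pass or fail, and one positive replicate means failure. Submit a passing buffer for biosafety approval.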